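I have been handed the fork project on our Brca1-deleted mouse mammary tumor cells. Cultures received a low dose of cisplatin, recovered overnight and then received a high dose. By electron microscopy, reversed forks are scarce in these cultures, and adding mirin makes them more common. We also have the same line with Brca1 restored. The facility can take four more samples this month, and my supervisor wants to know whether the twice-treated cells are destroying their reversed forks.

My first impulse is to call this degradation, since mirin inhibits MRE11. But MRE11 also acts on the competing pathway, in which PRIMPOL reprimes and leaves gaps, and a pre-dose can boost repriming. Mirin suppresses detectable gaps and may steer those forks into reversal. I could get this rescue even if reversed forks hardly ever formed.

First I need an independent measure of degradation. Under matching treatments, I will label with IdU for 20 minutes, then CldU plus cisplatin for 60 minutes, and measure IdU tracts on two-color fibers, with and without mirin. Deleted cells given only the high dose are my positive control and should show mirin-sensitive shortening of roughly 30%.

Next comes the most important choice, the four microscopy samples. I will use deleted and restored cells, each with and without the pre-dose, all challenged and none given mirin. Restored cells protect their reversed forks, so a drop there points to reduced formation. They will probably adapt more weakly, so I must book enough repeats to detect a fall of about a third.

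In every sample I will score internal single-stranded gaps on daughter arms, excluding those at the junction, and confirm them by S1 nuclease shortening of fibers. Repriming can roughly double the gapped fraction. I will also rescore our old images, because fewer gaps with mirin would mean it does more than protect regressed arms.

Finally, depleting PRIMPOL should bring degradation back in pre-dosed deleted cells, while overexpressing it in restored cells should increase gaps and lower reversal.

If tracts shorten and mirin rescues both measurements, I will report degradation. Intact tracts, extra gaps and less reversal in restored cells would support suppressed formation, although fibers miss short resection. The evidence comes from few cell lines, and mirin might simply prevent gap enlargement. For now, I can only call our reversal frequency mirin-sensitive.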